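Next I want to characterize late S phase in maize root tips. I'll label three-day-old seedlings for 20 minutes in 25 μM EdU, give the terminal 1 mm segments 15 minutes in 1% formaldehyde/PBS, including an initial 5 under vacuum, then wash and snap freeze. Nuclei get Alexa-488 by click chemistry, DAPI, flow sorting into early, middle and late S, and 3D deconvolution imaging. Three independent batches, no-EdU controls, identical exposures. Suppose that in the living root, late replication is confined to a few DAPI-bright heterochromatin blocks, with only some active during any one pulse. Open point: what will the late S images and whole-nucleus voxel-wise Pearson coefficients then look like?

Your EdU enters the root, becomes nucleotide and is incorporated covalently at active forks. Free label washes away, while incorporated label stays with the DNA through isolation, clicking and sorting. Incorporation may continue briefly until fixation takes hold, but a few minutes is small against an S phase lasting hours.

Could PBS or vacuum rearrange that DNA? To invent a pattern, they would need to move or disperse whole chromatin blocks. Brief vacuum mainly speeds fixative entry, and modest shrinkage would move EdU and DAPI together, so this is unlikely to matter. Sorting could admit some middle S nuclei, but these should form a recognisable, more diffusely labelled minority.

At the final step, Pearson compares all nuclear voxels, so unlabelled bright blocks and variation in the remaining chromatin both lower it. If a third to a half of the blocks are active, and blocks account for around 60% of DAPI variance, the coefficient is roughly the square root of the product, or 0.45 to 0.55.

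You should therefore see a few bright EdU patches on or within some DAPI-bright blocks, with other blocks unlabelled and little signal elsewhere. Expect positive, moderate coefficients, roughly 0.3 to 0.6, varying between nuclei. Mask each nucleus so that shared dark background does not inflate them.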